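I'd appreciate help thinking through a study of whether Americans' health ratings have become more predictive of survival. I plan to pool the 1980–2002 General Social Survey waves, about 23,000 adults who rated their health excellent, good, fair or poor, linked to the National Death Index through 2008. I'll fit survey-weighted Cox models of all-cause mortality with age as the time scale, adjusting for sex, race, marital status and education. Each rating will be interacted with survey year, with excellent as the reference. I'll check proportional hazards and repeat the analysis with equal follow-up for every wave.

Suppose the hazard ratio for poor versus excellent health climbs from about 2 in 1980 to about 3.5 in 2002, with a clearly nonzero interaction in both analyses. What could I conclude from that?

The natural reading is that self-rated health has become more strongly associated with mortality. The main threat is that ratings lose relevance as time passes, which would weaken the association in early waves with longer follow-up. Your equal follow-up analysis deals with that.

Could a decline in accidental deaths, which people cannot foresee, produce the trend? Accidents account for roughly 5% of US deaths, and that share moved only modestly over this period. To dilute a true ratio of 3.5 to 2, deaths unrelated to health would have to make up about 60% of deaths in the excellent group in 1980 and then vanish. Even a fall from 10% to 5% in that group would only move the ratio from about 3.25 to 3.4.

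The straightforward reading holds. Among US adults comparable in age and your other covariates, a poor rather than excellent rating became a substantially stronger predictor of death between 1980 and 2002. Why it did, whether through better health knowledge or something else, is a separate question.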